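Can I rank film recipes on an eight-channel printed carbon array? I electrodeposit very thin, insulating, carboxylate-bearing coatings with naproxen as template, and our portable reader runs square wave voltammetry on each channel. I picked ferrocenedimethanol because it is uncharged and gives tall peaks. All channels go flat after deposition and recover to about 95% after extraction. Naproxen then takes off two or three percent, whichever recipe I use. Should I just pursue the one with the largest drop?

That ranking would probably sort noise, and you could throw away your best binder. At 95% recovery, the coating has almost no control over the current, so occupying its sites changes little. The flat traces describe the film before extraction made it thinner and more porous. This holds for printed arrays and square waves just as for disk electrodes.

You need a probe that still struggles to react after extraction. Try ferricyanide, even though your carboxylates will reduce its peak. Charge repulsion and a shorter reach for electron transfer may both help, but their contributions are unresolved.

1. Pair each recipe with an identically treated coating made without naproxen. Measure every channel before and after deposition.
2. Use 10 mM ferricyanide in pH 7.4 phosphate buffer. Scan from about +0.55 to −0.30 V versus Ag/AgCl, adjusting for your printed reference, and keep the waveform fixed.
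3. Extract and record I₀. Thirty minutes in stirred 0.1 M NaOH is a starting point for poly(indole-3-acetic acid), but check that your polymer and inks tolerate it. Longer treatment or methanol can weaken rebinding. Above all, I₀ must rise substantially yet remain well short of the bare peak.
4. Rinse with a set volume of water, stir in probe-free naproxen until the response levels off, usually around half an hour, repeat the rinse and record I.
5. Rank recipes by S = (I₀ − I)/I₀ and by how far S exceeds the paired control.
6. Calibrate the winner and its control against log concentration, initially from 10 to 1000 nM, using fresh films unless you have validated reuse. Similar slopes mean that much of the response may be nonspecific.
7. Check blank soaks, spike recovery and related drugs such as ibuprofen.

Support for ferricyanide comes from a narrow range of materials. Spend a few channels comparing probes at all four stages, especially if ferricyanide remains completely blocked after extraction.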